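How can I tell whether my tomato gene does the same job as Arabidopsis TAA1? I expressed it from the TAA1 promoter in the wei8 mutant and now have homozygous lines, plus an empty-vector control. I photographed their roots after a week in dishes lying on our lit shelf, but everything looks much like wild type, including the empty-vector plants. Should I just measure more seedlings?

Best answer: Change the growth conditions first. Grown flat in the light, wei8 has almost no root defect for your gene to rescue. Grown vertically, with three dark days followed by four in continuous light, it shows badly impaired gravitropism and degenerating meristems. Orientation matters, because on flat plates that schedule mainly shortens its roots.

Sow wild type, wei8, the empty-vector control and your lines together on replicate MS plates with 1% sucrose and about 1% agar. Chill them for three days at 4°C, give two hours of light, and stand them on edge at about 22°C for the whole schedule.

Photograph the roots in place and divide each one's downward base-to-tip distance by its length. Straight downward growth scores one. Then count degenerated meristems by confocal microscopy with propidium iodide. Complementation should shift both measures toward wild type.

The vertical effect rests mainly on one laboratory's images, so check that your wei8 controls are clearly defective. If they aren't, compare orientations and light schedules before judging the tomato gene.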